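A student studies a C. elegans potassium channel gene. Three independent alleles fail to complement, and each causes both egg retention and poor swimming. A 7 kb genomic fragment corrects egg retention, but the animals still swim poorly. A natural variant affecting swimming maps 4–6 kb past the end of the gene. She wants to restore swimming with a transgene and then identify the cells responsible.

**1. Why might extending the fragment through the variant still fail?**

Mapping detects only sequence differences. Swimming may also depend on invariant elements far away in either direction, so the variant does not mark the edge of the necessary DNA.

**2. What should she inject first?**

She should combine overlapping fosmids, which can recombine in arrays, to cover about 25–40 kb both upstream and downstream. Each goes in at about 10 ng/µL with a fluorescent marker. Her controls are each single fosmid, the 7 kb fragment and the marker alone. Every mixture needs at least three lines and three assays per line, with swimming and egg retention scored separately.

**3. If only the combination restores swimming, what comes next?**

She should shorten each end, since the suggested flanks rest on one locus and may be excessive. She should also disrupt the channel gene within the clones to exclude rescue by a neighbor. A reporter based on the 7 kb fragment cannot identify the responsible cells, because that fragment does not rescue swimming.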